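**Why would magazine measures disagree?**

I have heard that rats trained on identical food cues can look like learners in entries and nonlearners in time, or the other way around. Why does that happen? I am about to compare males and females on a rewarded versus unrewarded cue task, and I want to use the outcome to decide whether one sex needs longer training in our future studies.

**Best answer**

The disagreement is real, and the probable cause is that rats have different habits at the magazine. One settles in to wait, another makes quick checks, and another simply gets there earlier. In some animals, the cue difference also fades from one measure over training while remaining in another.

On a simple discrimination, a large group's average shows learning in all three measures. Time and latency match fairly well, though not for every animal, and entries follow them only loosely. A single score can still miss individual learners, whatever the cause.

So compute rewarded-minus-unrewarded differences in entries, percent time and latency for every rat, and report each by sex. You can add a per-rat first principal component of the trial values, z-scored within that rat after replacing latency with cue duration minus latency. It picks up overlooked learners, but we do not yet know that it removes differences in habit.

Keep training equal for both sexes, and lengthen it for one only if a test that does not rely on magazine behavior confirms slower learning.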